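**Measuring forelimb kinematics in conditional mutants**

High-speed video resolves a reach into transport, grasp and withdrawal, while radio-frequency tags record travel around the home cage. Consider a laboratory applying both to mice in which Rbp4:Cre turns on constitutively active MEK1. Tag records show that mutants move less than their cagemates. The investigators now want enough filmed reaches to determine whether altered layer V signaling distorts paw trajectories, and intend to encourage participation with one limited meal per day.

Feeding protocols must suit every organ a driver targets. Rbp4:Cre targets liver too, and MEK1 activation enlarges it. Routine restriction can then prove lethal despite acceptable body weight.

Film for five minutes once daily after 2-4 hours without chow, piloting the shortest interval and otherwise feeding all genotypes freely. Daily condition checks are essential, and sickness calls for restored food and veterinary attention.

Diminished cage travel, like diminished open-field distance, may originate outside the brain. A hepatic cause is plausible but undemonstrated, and only a brain-restricted manipulation can establish a layer V origin.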